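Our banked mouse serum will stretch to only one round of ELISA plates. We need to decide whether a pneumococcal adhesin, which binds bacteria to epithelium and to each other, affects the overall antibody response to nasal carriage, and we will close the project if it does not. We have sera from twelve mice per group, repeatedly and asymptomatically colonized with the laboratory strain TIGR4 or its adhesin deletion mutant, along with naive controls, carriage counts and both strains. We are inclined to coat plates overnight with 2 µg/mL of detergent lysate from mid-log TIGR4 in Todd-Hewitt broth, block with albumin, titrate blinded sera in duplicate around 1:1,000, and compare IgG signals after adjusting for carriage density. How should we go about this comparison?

The coating determines which antibodies can be counted. Detergent could hinder adsorption, but a lysate containing around 2 mg/mL protein and 0.1 to 1% detergent is diluted a thousandfold, leaving at most 0.001%, which is probably tolerable and affects both groups equally. The adhesin itself could favour sera from wild-type carriers, but at perhaps 0.1% of lysate protein it supplies only 0.2 ng of a 200 ng coating and is unlikely to dominate.

The same arithmetic matters more for the remaining antigens. Pneumococci in the nose live largely in attached aggregates and biofilms, whose protein expression differs broadly from that of mid-log broth cells. An antigen making up 1% of protein during carriage but tenfold less in broth falls from 2 ng to 0.2 ng per well, and many targets could shift together. Because this adhesin promotes aggregation, the mutant may present a more broth-like set of antigens to the mouse. Broth lysate could then preferentially undercount the wild-type response, hiding or even reversing a twofold difference. Adjusting for carriage density cannot restore missing antigens.

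Signal strength compounds this risk. If asymptomatic carriage induces roughly 1 to 10 µg/mL of specific IgG, a 1:1,000 dilution leaves 1 to 10 ng/mL, only some of which will find its target. Weak responses could merge with the naive background. Group size is less troubling, since twelve mice with twofold scatter can reveal a difference of about 2.3-fold.

The comparison should use two coatings in the same round, with matched protein amounts of biofilm-grown and broth-grown TIGR4 lysate, and titrations should start near 1:100. Duplicate 50 µL wells on both coatings need only about 3 µL of each serum for a threefold series. Antigen mismatch is a credible risk, though far from certain, so the project should close only if the groups respond similarly on both coatings, with signals clearly above naive controls.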